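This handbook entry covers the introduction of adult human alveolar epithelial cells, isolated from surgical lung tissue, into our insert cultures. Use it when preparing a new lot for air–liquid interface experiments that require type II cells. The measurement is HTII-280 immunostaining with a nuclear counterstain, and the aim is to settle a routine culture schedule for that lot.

Lifting at confluence could understate a lot's type II yield. One commercial fetal source, in supplemented medium, accumulates these cells after closure, especially while submerged. Adult cells may differ.

1. Lift at least three same-lot inserts at confluence and three on day 14, to isolate timing.
2. On day 21, count HTII-280+ cells per area and per total nuclei, since density can vary.
3. If both groups have almost none, the comparison is uninformative, so examine cells, medium and staining.
4. Adopt late lifting if it clearly gives more. Lift at confluence if that matches or beats it, with sufficient type II cells and an adequate barrier.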